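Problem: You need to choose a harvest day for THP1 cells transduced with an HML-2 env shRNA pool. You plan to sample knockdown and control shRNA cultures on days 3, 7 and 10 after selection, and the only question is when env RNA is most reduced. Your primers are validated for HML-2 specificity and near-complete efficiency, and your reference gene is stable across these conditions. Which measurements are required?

Measure env and the reference gene in knockdown and control cells harvested on the same day. Matching the days keeps changes due to time in culture from being counted as silencing.

Use three biological replicates at each time point. Treat the RNA with DNase and include controls without reverse transcriptase, because genomic HML-2 copies can add signal and make knockdown look weaker. For each sample, subtract reference Ct from env Ct. Subtract the control mean from the knockdown mean to obtain ΔΔCt, then calculate percent knockdown as 100 × (1 − 2^(−ΔΔCt)), with its confidence interval.

A wider panel becomes necessary when a cellular phenotype is to be attributed to HML-2, since an env pool can reduce other retrovirus families in THP1 cells as well. Here you want only the depth of env knockdown. Your primers do not detect those families and your reference does not move, so the estimate holds whatever they do.

Run the two assays and choose the day with the deepest knockdown, taking the earlier day if two are comparable.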